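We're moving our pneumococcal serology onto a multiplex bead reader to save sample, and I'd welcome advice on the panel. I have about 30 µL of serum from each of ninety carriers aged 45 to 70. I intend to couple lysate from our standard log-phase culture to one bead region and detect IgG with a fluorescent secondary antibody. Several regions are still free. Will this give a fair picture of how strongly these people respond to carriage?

Give one of those free regions to biofilm lysate. On ELISA plates, adult carriage sera generally produce weak signals with log-phase broth lysate and stronger ones with equal protein from a good biofilm. A more sensitive reader cannot supply antigens that your lysate lacks.

Check your strain with crystal violet first, because the gain requires a coating strain that forms biofilms well. Add TIGR4 if yours is poor. Collect the twice-washed adherent layer from a 24-hour culture on polystyrene, grown in Todd-Hewitt broth with yeast extract at 37°C in 5% CO₂. Take your broth cells at an optical density of 0.3–0.5. Use the same detergent lysis for both, and couple equal protein to separate regions.

Since the effect is known from plates, confirm how it carries over to beads. Titrate a handful of sera and a negative control on both regions, and see whether biofilm lysate improves the signal over that control. Build the panel with both lysates, and give each participant two reported values.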